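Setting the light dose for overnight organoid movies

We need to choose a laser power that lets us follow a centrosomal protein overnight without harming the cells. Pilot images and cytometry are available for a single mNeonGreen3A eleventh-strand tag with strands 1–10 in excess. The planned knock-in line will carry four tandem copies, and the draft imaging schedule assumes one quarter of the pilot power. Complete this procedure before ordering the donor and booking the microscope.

1. Set aside the assumed fourfold saving. Native mNeonGreen3A repeats add little signal, so quarter power would leave the movies underexposed. Self-association is the likely, though unproven, cause.

2. Redesign the donor's repeats first. Delete each strand's last three residues, which are dispensable and include two hydrophobic methionines. Prepare versions with one or two terminal aspartates, with or without tyrosine at position 12, to discourage contact. Retain the spacers.

3. Test four-copy H2B fusions alongside the native array, because lone strands cannot reveal interference between repeats. Use fourfold excess large-fragment plasmid with a marker, holding total DNA constant.

4. Correct for expression with a reference fluorophore on the tag's transcript. Choose the array with the highest median green-to-reference ratio in marker-positive cells, using intact protein as a benchmark. Reject candidates that aggregate or shift the spectrum.

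5. Estimate the new power as pilot power multiplied by the original single tag's ratio, divided by the chosen array's ratio. A weakened, edited single tag would exaggerate the saving. Budget for roughly half power.

6. Confirm that setting in the finished line, since partner supply and background may differ.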